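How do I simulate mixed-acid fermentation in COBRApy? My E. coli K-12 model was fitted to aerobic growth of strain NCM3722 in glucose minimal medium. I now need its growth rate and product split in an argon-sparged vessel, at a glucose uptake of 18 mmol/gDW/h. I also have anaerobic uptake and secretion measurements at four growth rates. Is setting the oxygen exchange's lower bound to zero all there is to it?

Best answer: You also need new ATP maintenance values, or you will get too little biomass and too much product. Aerobic fitting dumps unexplained ATP into maintenance, giving about 70 mmol/gDW/h at fast growth. The anaerobic total is around 20 and barely changes with growth rate.

Close oxygen and zero the old growth-associated cost. For each of your four conditions, pin growth and succinate secretion to the measurements. Then adjust the ATPM lower bound until the smallest feasible glucose uptake equals the observed one. Call that bound J.

Fit J = NGAM + GAM × μ, where μ is growth rate, and let the slope be near zero if the data say so. Simply scaling down the old parameters would keep their steep growth dependence. NGAM becomes the ATPM lower bound, and GAM goes into the biomass reaction. Whenever you edit GAM, move ATP, water, ADP, phosphate and protons together and retain the ATP incorporated into biomass.

This may not hold everywhere, as reports conflict. Hold back your acetate, ethanol and formate rates and see whether the refitted model predicts them.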